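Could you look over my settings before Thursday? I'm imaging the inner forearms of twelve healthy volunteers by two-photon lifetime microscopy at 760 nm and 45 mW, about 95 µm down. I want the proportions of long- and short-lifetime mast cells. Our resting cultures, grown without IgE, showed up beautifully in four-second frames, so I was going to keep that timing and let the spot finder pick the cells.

Recalibrate in skin first, because your cultures' brightness order flips there. Short-lifetime cells will be roughly 2.5 to 2.7 times brighter, so your spot finder may skip the long-lifetime ones.

On your first volunteer, measure both groups at equal depth and power, including faint granular cells in collagen gaps. Multiply your four seconds by the photons your fit requires, then divide by the long-lifetime group's binned count. Lower the threshold to include that group. Finally, repeat a few fields with more exposure and a lower threshold. If the long-lifetime share grows, you were still undercounting.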